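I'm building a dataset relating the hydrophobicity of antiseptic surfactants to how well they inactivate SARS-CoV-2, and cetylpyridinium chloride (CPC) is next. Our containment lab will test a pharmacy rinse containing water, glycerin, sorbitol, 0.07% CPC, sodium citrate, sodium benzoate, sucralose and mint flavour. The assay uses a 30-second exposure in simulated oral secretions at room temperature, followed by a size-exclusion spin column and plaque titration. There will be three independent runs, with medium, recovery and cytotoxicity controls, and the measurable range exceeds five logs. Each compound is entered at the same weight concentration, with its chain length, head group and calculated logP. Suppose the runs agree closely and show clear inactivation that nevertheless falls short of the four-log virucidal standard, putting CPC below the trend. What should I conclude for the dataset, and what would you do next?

The shortfall would be convincing for that rinse under those conditions. A range above five logs rules out an assay ceiling, close agreement makes chance unlikely, and your controls cover column losses and cell toxicity. Any CPC remaining active after the column would exaggerate killing, so it cannot explain a low result. Secretions and the short exposure may limit activity, but they are fair conditions if every compound faces them.

The doubtful step is entering the result under CPC's name. Your dataset relates molecular properties to activity, and 0.07% on a label does not establish how much surfactant is available to attack the envelope. Benzoate can associate with the cationic head group and favour micelle formation, citrate changes ionic strength and pH, and mint oils can enter the micelles. Any of these could alter free CPC, and none of your controls separates their effects from the compound's. The sweeteners and humectants worry me less, and there is no listed anionic detergent or poloxamer, so I regard interference as plausible but far from certain.

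CPC could also really lie below the trend. Activity often levels off with longer chains as self-association and protein binding increase. That would be an interesting feature of your relationship, but formulation effects could produce exactly the same point, and repeating the rinse would not distinguish them.

Record the measured reduction as a product result and keep it out of the hydrophobicity fit for now. Then have the lab test reagent-grade CPC at 0.07%, in the vehicle used for your other compounds, alongside the same rinse in the unchanged assay. Enter the pure compound's value. If it rises to the trend, the shortfall belongs to the product, and if it stays low, you have good grounds to keep CPC as a real departure.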